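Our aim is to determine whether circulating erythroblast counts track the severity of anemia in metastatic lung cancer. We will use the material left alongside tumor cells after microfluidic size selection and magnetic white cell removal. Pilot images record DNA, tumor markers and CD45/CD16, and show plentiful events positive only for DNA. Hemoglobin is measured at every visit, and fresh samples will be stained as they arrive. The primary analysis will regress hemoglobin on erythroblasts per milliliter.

DNA-only counts will not stand in for erythroblasts, because bare nuclei survive both enrichment steps and can outnumber them severalfold. We will add concanavalin A, titrated on isolated nuclei and intact cells, plus glycophorin A and CD41. Among tumor-marker-negative events, lectin-positive, lineage-negative objects will be tallied separately as bare nuclei and checked in brightfield. Only nucleated events with glycophorin A alone will enter the regression. With leukocytes and megakaryocytes, these classes can cover over 90% of background. Supporting evidence is limited, so we will verify coverage in each patient.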